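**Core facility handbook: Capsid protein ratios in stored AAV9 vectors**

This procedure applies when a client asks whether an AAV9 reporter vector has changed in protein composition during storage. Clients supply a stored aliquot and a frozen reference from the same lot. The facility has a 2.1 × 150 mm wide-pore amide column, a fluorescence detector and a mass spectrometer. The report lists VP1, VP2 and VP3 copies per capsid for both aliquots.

1. **Start with the column at 25 °C.** The heat customary for intact proteins weakens HILIC retention and can merge VP1 with VP2. For AAV2, running at 60 °C can roughly halve the apparent VP1:VP2 ratio and reverse which looks more abundant.

2. **Use a shallow gradient to separate close neighbors.** Put 0.1% difluoroacetic acid in both water and acetonitrile. Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Allow extra time, because cooling delays elution.

3. **Assign the intrinsic fluorescence peaks.** Expect VP3, VP1 and then VP2, but confirm this by mass for AAV9. Integrate any small peak between VP3 and VP1 separately, because it is probably modified VP3.

4. **Run the reference at 25, 45 and 60 °C.** The cool starting point rests on limited AAV2 evidence, with nothing colder tested, so each serotype and column needs checking. Choose by VP1/VP2 resolution, provided recovery and carryover are acceptable. Opposite shifts in VP1 and VP2 with a steady sum indicate overlap. Three visible peaks, tight replicates and stable VP3 do not exclude it.

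5. **Measure both aliquots at the chosen temperature.** Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A as area and W as each AAV9 protein's tryptophan count. This approximately corrects for response but cannot recover misassigned signal.

6. **Cross-check by deconvoluted intact mass spectrometry.** Mass distinguishes proteins that elute together. Sum extracted ion areas over each protein's proteoforms and normalize to 60. These ratios can also shift with temperature, so treat neither detector as absolute.

7. **Report only what is resolved.** Combine VP1 and VP2 if overlap persists without an independent check. Repeat any hot run showing excess VP2 on a cool column, since the client might otherwise mistake it for VP1 loss.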